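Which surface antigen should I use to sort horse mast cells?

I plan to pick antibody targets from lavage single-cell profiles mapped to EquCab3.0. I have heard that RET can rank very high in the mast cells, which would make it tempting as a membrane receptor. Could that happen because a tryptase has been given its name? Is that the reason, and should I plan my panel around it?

That is the likely reason. The RET label does mark these cells in at least one annotation, and its protein reportedly resembles human tryptases. Tryptase is stored in granules, so those counts would not justify an anti-RET antibody.

Take the RET protein from your own annotation and align it with NP_003285.2 and NP_077078.5. A close match near 275 residues, with the His-Asp-Ser triad and mast cell counts, should be recorded as "tryptase (annotated as RET)". Leave RET off your panel unless the entry proves to be the kinase, about 1,100 residues long.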